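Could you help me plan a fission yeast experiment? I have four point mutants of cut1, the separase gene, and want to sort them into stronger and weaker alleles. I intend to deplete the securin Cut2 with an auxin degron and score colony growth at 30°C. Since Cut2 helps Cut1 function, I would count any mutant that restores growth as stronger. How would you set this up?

The usual approach treats depleted cells as securin nulls that need more separase, but securin is also an inhibitor, so that can invert the ranking. In W303 budding yeast at 25°C, securin-degron cells grow poorly from excess separase activity, and an allele that helps them harms the deletion. For fission yeast, this is a risk to check.

1. Give your degron strain a modest extra dose of wild-type cut1 or empty vector.
2. Grow both under selection and spot ten-fold dilutions, with and without auxin, at your working temperature.
3. Test each mutant against equivalently expressed wild-type cut1. Add a known mild hypomorph, if available, to see what reduced activity does.

Let the extra wild-type copy guide the sorting. If it rescues, that points to a separase shortage, as you assumed. If it has no effect, leave the mutants unranked. If it impairs growth only on auxin, class mutants that improve growth as probably weaker and those that reduce it as probably stronger.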